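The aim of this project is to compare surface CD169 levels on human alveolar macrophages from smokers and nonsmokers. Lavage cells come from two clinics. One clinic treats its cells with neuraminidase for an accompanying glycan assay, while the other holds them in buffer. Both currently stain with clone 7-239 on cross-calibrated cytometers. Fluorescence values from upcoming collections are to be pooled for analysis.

Abundance will be estimated with clone 7D2 instead. Sialic acids on a macrophage may shield CD169 from 7-239, despite its high affinity, so enzyme treatment could inflate one clinic's readings without adding receptor. Although 7D2 likewise blocks ligand binding, desialylation affects it little.

That distinction remains unvalidated in primary cells. Before pooling, aliquots from the same donors will receive neuraminidase or buffer, followed by each antibody in separate tubes. The 7D2 data will be pooled only if its background-corrected ratio of treated to untreated medians stays close to one.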